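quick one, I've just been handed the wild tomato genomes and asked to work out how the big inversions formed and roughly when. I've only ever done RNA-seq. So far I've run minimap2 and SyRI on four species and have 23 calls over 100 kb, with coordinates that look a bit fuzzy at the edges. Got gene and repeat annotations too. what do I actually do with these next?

Start by confirming the calls and pinning down their breakpoints, because those tell you how each inversion formed. Make a dot plot of each with about 100 kb of flank, then check in IGV that long reads span both junctions. Set aside calls ending at assembly gaps, which may be scaffolding errors. Merge calls shared between species, and use an outgroup such as potato to decide which orientation is ancestral.

Next, extract 20 kb around each end, widening if needed, and BLAST the ends against each other and the ancestral arrangement, with your annotations overlaid. Inverted repeats present in both arrangements suggest recombination between repeats, which often explains fuzzy edges. A duplication found only in the inverted form suggests staggered breaks, especially if it contains spacer and gene fragments. Two complete genes may instead be an older tandem pair that the inversion split, even if potato has just one, so look for adjacent copies in your uninverted tomatoes. Clean joins or a few bases of microhomology suggest end joining. Some will be too overgrown with transposons to classify.

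For timing, place each inversion on the species tree by presence and absence. Then estimate synonymous divergence between arrangements using single-copy genes just inside the ends, with age roughly dS divided by twice the yearly substitution rate. Treat that as an upper estimate, since wild tomatoes carry plenty of ancestral variation, and watch for introgression where sharing contradicts the tree.

Take one clean inversion all the way through before scripting the rest.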